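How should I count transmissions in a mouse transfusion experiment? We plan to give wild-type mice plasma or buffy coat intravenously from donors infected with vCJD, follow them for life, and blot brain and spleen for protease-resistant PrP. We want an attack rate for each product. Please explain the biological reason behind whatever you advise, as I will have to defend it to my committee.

Score more than the blots, because they will miss over half of your sick mice overall, and a larger share after plasma than buffy coat. At least some missed animals carry prions, since their tissue transmits disease.

Record limb and tail weakness. Save fixed and frozen brain, brainstem, spleen and all three cord levels with dorsal roots, even from healthy survivors. Run PrP immunohistochemistry regardless of blot results, because deposits can be confined to the cord. Other mice have lesions without detectable abnormal PrP, so also grade brain and cord vacuolation blind, against equally old controls given uninfected blood from the donor species. Call unexplained signs or lesions suspected disease, exclude other causes, and bioassay some cases with the same scoring.

The undercount is established, but its mechanism is not. Soluble infectivity might select different prion variants, or plasma might simply deliver a lower dose of ordinary prions. The advice holds either way. Give each product's attack rate with and without spinal-only, symptom-free and suspected cases.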